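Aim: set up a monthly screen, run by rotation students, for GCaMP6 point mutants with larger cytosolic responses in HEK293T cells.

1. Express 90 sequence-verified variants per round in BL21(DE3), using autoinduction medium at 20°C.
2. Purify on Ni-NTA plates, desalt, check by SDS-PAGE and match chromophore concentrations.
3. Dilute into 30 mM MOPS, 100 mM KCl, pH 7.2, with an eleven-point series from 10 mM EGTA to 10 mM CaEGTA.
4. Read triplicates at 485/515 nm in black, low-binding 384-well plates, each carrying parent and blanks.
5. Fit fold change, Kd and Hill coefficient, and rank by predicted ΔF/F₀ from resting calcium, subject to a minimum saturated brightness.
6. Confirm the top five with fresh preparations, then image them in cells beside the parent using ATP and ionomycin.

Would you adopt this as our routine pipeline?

This pipeline selects on purified protein, while the goal is a larger response in HEK293T cytosol, so its value depends on whether the ranking transfers. The biochemical measurement itself looks sound. Desalting removes imidazole, 10 mM calcium buffer overwhelms trace contamination, and the parent on each plate controls for reader drift. The EGTA series also samples resting calcium reasonably well.

The parent cannot, however, correct for differences that affect each mutant differently. Bacterial expression at 20°C rescues proteins that fold or mature poorly at 37°C, and matching chromophore concentrations then hides that defect from the brightness threshold. The buffer lacks magnesium and cellular binding partners, and the readings are presumably taken at room temperature. Mutations can change sensitivity to all of these.

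The ranking formula magnifies such shifts. With a Hill coefficient of roughly 2.5, a 30 percent change in Kd alters calcium-dependent resting fluorescence roughly twofold. Predicted ΔF/F₀ also rewards very dark baselines, an advantage that can disappear against cellular autofluorescence. These errors could easily match the modest gains expected from point mutations in an already optimized sensor. Imaging the top five would expose false winners, but it could not recover better cellular performers among the 85 discarded.

An indirect screen might still be justified if the real setting were slow or expensive to test. Here, HEK293T cells transfect readily in multiwell plates, and the ATP and ionomycin assay is already required. By comparison, each proposed round needs 90 purifications and about 3,000 titration wells, a heavy load for students who keep changing.

The pipeline should not be adopted in this order, because it quite probably risks discarding the desired variants while costing more work. Make one change: screen all 90 directly in HEK293T plates at 37°C beside the parent, using a construct with a co-expressed red reference and measuring baseline, ATP and ionomycin signals. The purified titrations then serve to explain the few winners.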